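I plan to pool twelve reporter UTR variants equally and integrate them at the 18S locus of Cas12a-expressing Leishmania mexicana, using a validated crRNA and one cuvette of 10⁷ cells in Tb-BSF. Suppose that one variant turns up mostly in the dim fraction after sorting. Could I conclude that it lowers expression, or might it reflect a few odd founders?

Best answer: Pools made by routine transfection can mislead when there are too few independent integrants to go round. Tb-BSF yields about 20-fold fewer than the Lonza Basic Parasite Nucleofector kit, which is why libraries of thousands call for kit cuvettes loaded with 10⁸ cells.

You have only twelve variants, though. At one transfectant per 1,400–2,000 cells, your cuvette should supply at least 5,000 founders, or over 400 for each. A few odd ones could not shift that whole distribution. Tb-BSF is adequate for a library this small, so transfect as planned, and read a reproducible shift into the dim fraction as lower reporter expression.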